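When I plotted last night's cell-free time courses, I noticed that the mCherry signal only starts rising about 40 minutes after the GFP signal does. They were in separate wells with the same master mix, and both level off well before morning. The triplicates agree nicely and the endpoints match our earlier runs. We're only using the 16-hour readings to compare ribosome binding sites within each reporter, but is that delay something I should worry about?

No, that delay is expected. mCherry's chromophore matures more slowly than those of common GFP variants, so the protein is made well before it fluoresces, and a 40 minute lag is reasonable.

Both signals have plateaued long before your 16-hour reading, so maturation has caught up. Within each reporter, the lag should also be the same for every ribosome binding site and won't affect your ranking. With tight triplicates and endpoints matching earlier runs, you can carry on as planned.

It would only matter if you later compared early expression rates between the two reporters, in which case you'd need to correct for maturation.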